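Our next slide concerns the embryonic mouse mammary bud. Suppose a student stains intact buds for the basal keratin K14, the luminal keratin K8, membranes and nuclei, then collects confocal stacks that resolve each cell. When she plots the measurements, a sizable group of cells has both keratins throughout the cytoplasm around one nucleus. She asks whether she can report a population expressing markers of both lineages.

When would we hesitate? In dissociated epithelium, neighbors can stay joined and be sequenced under one barcode, far more often than loading predicts. We would then test the mixed cluster against an average of its parents.

But she measured intact tissue, with every cell's boundary and nucleus in view. No attached pair was counted as one cell, so the straightforward reading stands, and co-expression is expected in embryos. She should set thresholds from her ordinary staining controls, count the double-positive cells per bud and report them.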